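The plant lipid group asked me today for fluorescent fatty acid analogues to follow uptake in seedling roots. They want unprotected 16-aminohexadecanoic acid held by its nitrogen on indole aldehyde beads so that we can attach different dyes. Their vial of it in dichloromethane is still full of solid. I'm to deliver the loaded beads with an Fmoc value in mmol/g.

Although these are probes, the anchoring problem is the same as for a macrocycle linker. I can do the reductive amination directly in three parts acetic acid to two parts methanol, provided the amino acid is in excess.

What will most affect my number is the drying agent. Orthoformate would be convenient, with no solids to separate, but a heavy charge of 3 Å sieves should roughly triple the loading over trimethyl orthoformate. I have little evidence for that factor with this particular chain, so I'll try a little resin each way.

My main tube gets 150 mg resin (0.12 mmol), 5 g sieve beads and 5 mL anhydrous methanol, followed by 2.4 mmol amino acid already dissolved in 7.5 mL glacial acetic acid. It shakes for 18 hours at 37 °C. Tomorrow I'll transfer resin and liquid away from the sieves, then add 3.6 mmol NaBH3CN in 2.5 mL dry methanol for another 18 hours at room temperature. It stays vented in the hood for hydrogen and HCN, and all liquids count as cyanide waste.

Before Fmoc protection and piperidine release, I must rinse thoroughly with methanol. Otherwise I'll weigh sieve dust as resin and underreport the loading.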